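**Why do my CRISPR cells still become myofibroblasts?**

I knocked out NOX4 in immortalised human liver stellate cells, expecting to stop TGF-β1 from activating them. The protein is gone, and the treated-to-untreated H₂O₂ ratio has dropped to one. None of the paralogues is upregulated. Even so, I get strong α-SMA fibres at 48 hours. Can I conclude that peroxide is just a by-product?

**Best answer**

You can't yet, because a ratio of one fits both very little peroxide and a constant excess. Knockouts like yours can have a higher resting output than their parents. NOX1 can supply it without being upregulated, while the partner that both enzymes use, p22phox, becomes more abundant.

Go back to your standard curve and divide the H₂O₂ in each well by mg protein and hours of collection. Plot parental and edited cells, each with and without TGF-β1, on one axis. Two tall knockout bars suggest that something else is making peroxide.

Add CYBA (p22phox), NOXO1, NOXA1, RAC1 and the NOX2 partners to your panel, and verify changes by western blot. Then transiently deplete NOX1 in the knockout. If you lose both peroxide and α-SMA induction, the first knockout was masking oxidase dependence. Before claiming redundancy, reproduce that with separate and paired siRNAs in unedited cells and a second line.

Experience varies between groups, and in several fibroblast types NOX4 loss alone impairs activation, so run these checks before assuming either explanation.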